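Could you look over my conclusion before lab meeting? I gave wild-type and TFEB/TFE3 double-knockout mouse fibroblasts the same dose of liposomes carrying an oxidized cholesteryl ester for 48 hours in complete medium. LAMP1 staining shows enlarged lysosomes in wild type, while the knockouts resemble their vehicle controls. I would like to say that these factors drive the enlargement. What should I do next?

That conclusion could mistake failed delivery for protection. Even when fed, these knockouts can take up less and may gain no detectable cholesterol from liposomes. Results differ between labs, so check your pair first.

Run a dose and time grid, including early times and higher knockout doses. Wash the cells and calculate load as treated minus vehicle cholesterol, each per milligram of protein. Choose doses giving equal loads, then compare lysosomes again. A remaining difference supports a role after uptake, while matching responses suggest delivery. If loads never overlap, report the question as unresolved.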